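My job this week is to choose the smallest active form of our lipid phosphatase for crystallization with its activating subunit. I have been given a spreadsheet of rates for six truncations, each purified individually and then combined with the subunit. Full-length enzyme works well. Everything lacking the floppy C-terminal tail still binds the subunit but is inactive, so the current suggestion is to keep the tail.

Before committing to that tail, I need to co-express each truncation with the subunit. The subunit may be a chaperone that tailless enzyme needs during synthesis, and neither binding nor successful full-length mixing excludes that. I will gel filter the complexes, assay equal enzyme amounts with saturating subunit, and normalize to co-expressed full-length enzyme. If a truncation now works, catalysis does not need the tail, and that complex becomes my crystallization candidate. Evidence for such rescue is slim, so I will compare both routes for every construct before choosing.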